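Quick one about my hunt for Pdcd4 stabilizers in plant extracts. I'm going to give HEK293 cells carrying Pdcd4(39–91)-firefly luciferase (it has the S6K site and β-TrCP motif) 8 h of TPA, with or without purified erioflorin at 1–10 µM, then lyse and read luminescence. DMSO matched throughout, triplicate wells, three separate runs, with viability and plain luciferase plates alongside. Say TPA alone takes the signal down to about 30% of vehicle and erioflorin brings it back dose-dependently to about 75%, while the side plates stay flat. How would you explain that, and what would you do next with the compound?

Your reporter is built around the route TPA uses to destroy Pdcd4: S6K phosphorylation primes the degron, β-TrCP binds, and the proteasome removes the protein. Going from 30% to 75% recovers about two thirds of the lost signal.

Could the fragment behave differently from native Pdcd4? It lacks the domains that bind eIF4A, so the size of the rescue may differ. For the effect to be wholly artificial, though, erioflorin would have to act on something peculiar to the fusion. That is unlikely, because the fragment carries the native degron and uses the cell's own machinery. Stabilization of luciferase itself, or increased expression, would need to supply a 2.5-fold rise, which should be obvious on your plain luciferase plates, assuming the same promoter and treatment.

The best explanation is therefore that erioflorin inhibits TPA-induced, degron-dependent Pdcd4 degradation, with the affected step still to be located. I would first blot endogenous Pdcd4 and run a cycloheximide chase, expecting a longer half-life. Then check phospho-S6K and phospho-S6, and co-immunoprecipitate Pdcd4 with β-TrCP under MG132. Reduced phosphorylation would point upstream, whereas intact degron phosphorylation with less binding and ubiquitination would point to β-TrCP recognition. Comparing other β-TrCP substrates, such as IκBα and β-catenin, with an unrelated proteasome substrate, such as HIF-1α, will show how selective it is. If that holds up, test whether it suppresses AP-1 activity or migration, and whether Pdcd4 knockdown blunts the effect.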